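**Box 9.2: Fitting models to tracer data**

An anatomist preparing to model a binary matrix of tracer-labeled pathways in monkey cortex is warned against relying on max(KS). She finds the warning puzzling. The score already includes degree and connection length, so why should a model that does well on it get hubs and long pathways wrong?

Kolmogorov–Smirnov statistics register how common each value is and discard where it occurs. Models of primate tracer networks do miss hub locations and long edges. In one human consensus hemisphere, the score is also less sensitive to rewiring long edges than short ones, which shift clustering, though that asymmetry is unconfirmed in monkeys.

She should report Spearman correlation of areal degrees, plus recovered and false edge fractions by length, against smoothed random features and, where available, pairs of animals. She should claim reproduced wiring only for models that place hubs and pathways well.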